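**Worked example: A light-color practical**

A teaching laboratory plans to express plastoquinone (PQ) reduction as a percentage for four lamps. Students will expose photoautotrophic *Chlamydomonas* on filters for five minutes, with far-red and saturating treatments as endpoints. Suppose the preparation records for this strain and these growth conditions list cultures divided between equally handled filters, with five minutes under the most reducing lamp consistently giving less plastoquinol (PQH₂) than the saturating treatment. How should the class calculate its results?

The class should use the ordinary two-reference scale.

That scale needs care when an experimental light reduces more PQ than the treatment defining 100%. This happens in a CO₂-supplemented, photoautotrophic *Chlamydomonas* strain illuminated on filters. Five minutes of weak white light favoring photosystem II leaves roughly two-thirds of all PQ reduced, while 30 seconds of saturation leaves about half, even when DBMIB blocks PQH₂ oxidation. In such a case, it is worth trying the reduced fraction of total PQ as the leading result, followed by the uncapped index.

The way to recognize that case is to compare the most reducing light with the reference in divided cultures. The preparation records already contain this comparison, at the duration the students will use, and the lamp stays below the reference. The reference therefore bounds these four treatments.

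Proceed as follows.

1. Collect 10–15 million cells on each glass-fiber filter.
2. Prepare the oxidized reference with ten minutes of far-red light above 700 nm at 50 µmol photons m⁻² s⁻¹.
3. Prepare the reduced reference with 30 seconds of white light at 2,000 µmol m⁻² s⁻¹.
4. Expose the remaining filters to their assigned lamps for five minutes.
5. As each exposure finishes, grind the filter rapidly in dry ice-cold ethyl acetate with its light still on.
6. Measure PQH₂ by HPLC in an untreated aliquot and in one given 5 mM NaBH₄, which reduces all PQ. Divide the first amount by the second to obtain F.
7. Calculate 100 × (F − F_ox)/(F_red − F_ox), using the oxidized and reduced reference fractions.

If the references were 0.20 and 0.50, for example, a sample at 0.41 would score 70%. Have the students report all four lamps on this scale.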